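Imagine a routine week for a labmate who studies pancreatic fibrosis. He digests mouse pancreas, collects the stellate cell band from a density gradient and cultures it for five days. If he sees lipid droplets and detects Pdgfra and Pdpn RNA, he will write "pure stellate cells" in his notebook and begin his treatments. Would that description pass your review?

It would not. Mouse gradient cultures at this stage contain mesothelial cells alongside fibroblasts. Both express Pdgfra and Pdpn RNA, and seeing droplets in some cells does not identify their neighbours. He should assume a mixture and add SCA1-positive selection whenever he sorts.

On treatment day, he should stain a parallel slide for mesothelial GPM6A and fibroblast SCA1, with a mesothelial positive control, and score each against all nuclei. I would ask him to replace "pure" in his notebook with those two percentages.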